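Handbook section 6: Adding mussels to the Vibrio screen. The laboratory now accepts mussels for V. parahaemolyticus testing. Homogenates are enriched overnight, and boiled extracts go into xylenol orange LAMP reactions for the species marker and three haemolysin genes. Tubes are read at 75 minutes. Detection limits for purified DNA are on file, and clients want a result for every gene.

Most analysts would check the positive controls and start reporting. However, a weak reaction can make DNA yet release too little acid to turn yellow. This can affect just one primer set, and only in food extracts.

1. Spike replicate target-free mussel portions with 1, 10, 100, 1,000 and 10,000 CFU, then process normally. Cover every gene, because success with one cannot vouch for another. This step matters most.
2. Test each extract by colour and qPCR. Flag genes that need a larger inoculum by colour, since their negatives are unreliable.
3. Run the finished LAMP reactions on a gel, away from the setup bench to prevent carryover. A ladder without yellow shows that the readout failed.
4. For flagged genes, try 90 minutes and 0.03–0.12 mM dye, because slow reactions and excess dye can hide positives. Improvement is uncertain, so repeat the spikes and negative controls.
5. In species-positive samples, confirm negatives for flagged or unvalidated genes by qPCR, or report "not detected by colour, unconfirmed". Genes that matched qPCR in mussels need no routine retest.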